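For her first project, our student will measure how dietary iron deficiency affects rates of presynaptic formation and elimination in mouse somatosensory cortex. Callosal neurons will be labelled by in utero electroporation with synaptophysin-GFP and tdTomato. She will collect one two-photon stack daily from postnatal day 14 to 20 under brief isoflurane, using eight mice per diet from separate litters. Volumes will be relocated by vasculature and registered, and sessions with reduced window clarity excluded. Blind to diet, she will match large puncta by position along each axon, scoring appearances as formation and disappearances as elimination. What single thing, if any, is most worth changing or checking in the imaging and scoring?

The scoring has to resolve real turnover that I would guess is 10 to 20 percent of boutons per day. Cortical growth at this age should shift neighbouring boutons relative to each other by much less than their spacing of several micrometres each day, so registration and matching along the axon should absorb it. Excluding cloudy sessions deals with the main optical source of false losses, and brief isoflurane occupies little of each day and is shared by both diets.

The label itself moves much faster. Synaptophysin-GFP marks vesicle clusters in transit as well as those at synapses. These travel at roughly 0.1 to 1 micrometre per second and can pause for minutes, whereas a stack passes through a given punctum in seconds. A paused cluster therefore looks like a bouton, yet can be gone within the hour. It would be scored as a formation that day and an elimination the next.

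Choosing large puncta removes many transport packets, but mobile clusters and young boutons overlap in size. If just 5 percent of accepted puncta were mobile, they would add about five percentage points to both daily rates, a quarter to a half of the assumed signal and comparable to a plausible diet effect. This need not cancel between groups, because iron deficiency can affect axonal energy supply and synaptic maturation, and hence the mobile fraction. Neither blinding nor independent litters would separate that from altered synapse turnover.

Over half an hour, however, real turnover at those rates would affect less than half a percent of boutons, while many paused clusters would move on.

The risk most worth addressing is that vesicle transport gets counted as synapse formation and loss. I would replace the single daily stack with three spread over about half an hour, keeping the pups warm and anaesthesia equal between diets, and have her score only puncta that hold their position in all three.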